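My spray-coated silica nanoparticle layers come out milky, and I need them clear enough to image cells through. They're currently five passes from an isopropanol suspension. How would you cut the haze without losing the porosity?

I'd start by breaking up aggregates and spraying lighter, slightly wetter coats. Haze mostly comes from clumps and roughness above about 100 nm, so you can remove it while keeping the fine pores between particles.

Use particles around 20 nm at 0.5 to 1 wt%, sonicate for 15 to 30 minutes with cooling, then centrifuge at about 3,000 g for 10 minutes and spray the supernatant. Compare one, two and three passes on freshly cleaned glass. Each pass should land just wet and dry evenly within seconds. If it lands powdery, bring the nozzle closer or lower the air pressure. Humid air can also cause clouding, so aim below about 40% relative humidity.

If haze persists, switch from fumed powder, if that's what you use, to colloidal silica supplied in isopropanol, because sonication won't break fused aggregates. For flat coverslips, spin coating at about 2,000 rpm gives a more uniform layer, though usually with less porosity. If the layer sheds, an hour at 400 to 450 °C strengthens it while keeping most pores, but destroys any hydrophobic treatment.

Before changing anything, look at an existing sample under culture medium. If the pores fill, scattering drops sharply and it may already be clear enough. A superhydrophobic layer traps air and won't benefit, and smoothing it may cost some repellency.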